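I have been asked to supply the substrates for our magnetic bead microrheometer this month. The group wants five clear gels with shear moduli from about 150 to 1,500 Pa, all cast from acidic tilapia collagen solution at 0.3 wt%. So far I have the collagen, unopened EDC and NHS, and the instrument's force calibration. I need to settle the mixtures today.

Probing with beads doesn't change the chemistry. My habitual NHS:EDC ratio of 0.5 would make stiffness hard to predict from dose, so I'll lock it at 0.1. I'll use 22, 37, 53, 77 and 100 mM EDC, each with a tenth as much NHS, at equal salt. Neutralizer stays out because fibrils would cloud my view. A 10 mM sample wouldn't set properly, and going past 100 mM only approaches a plateau. These doses come from a single lab, so I'll verify three on parallel plates first.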